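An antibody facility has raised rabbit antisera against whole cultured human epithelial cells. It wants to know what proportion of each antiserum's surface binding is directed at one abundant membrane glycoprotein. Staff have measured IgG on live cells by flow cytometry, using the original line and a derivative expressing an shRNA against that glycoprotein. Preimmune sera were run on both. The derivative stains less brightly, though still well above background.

Begin with what produces the fluorescence. After preimmune background is subtracted, the original line gives P = A + B, where A is binding to the glycoprotein and B is binding to all other targets.

An shRNA seldom abolishes expression. If a fraction r of the glycoprotein binding persists and other antigens are unchanged, the derivative gives K = rA + B. The usual estimate, (P − K)/P, therefore equals (1 − r)A/P, which is too small. Meanwhile, K overstates B by rA. When A dominates, even a modest r can make rA as large as B, doubling the apparent remainder.

Two measurements cannot determine three unknowns. We need a preparation in which r is nearly zero and B is preserved, so that its signal T approximates B. A matched knockout supplies this. So can gentle proteolysis of the knock-down, provided the target is more sensitive than its neighbours. That selectivity depends on dose. On malaria-infected red cells, for example, 10 µg/mL trypsin generally removes PfEMP1, whereas RIFINs reportedly withstand low doses and are cleaved at 1 mg/mL. For epithelial cells, any such window must be established afresh.

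1. Harvest both lines without protease, and expose aliquots to 0, 5 and 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C as a starting range. Add inhibitor and wash.
2. Stain with a few antisera, and choose a dose at which both lines settle to a common floor.
3. Blot for the target and representative other surface proteins. Include a high-dose cleavage control and an intracellular protein to verify that cells stayed intact.
4. Stain mock and digested cells in parallel with every antiserum, subtracting each preparation's preimmune signal.
5. Taking the digested knock-down as T, calculate A/P = (P − T)/P and B/P = T/P. The misassigned portion is rA/P = (K − T)/P.

If the target resists digestion, use a knockout. If other antigens are also cut, the target's share will be overstated, so report (P − K)/P alongside it as a conservative figure.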